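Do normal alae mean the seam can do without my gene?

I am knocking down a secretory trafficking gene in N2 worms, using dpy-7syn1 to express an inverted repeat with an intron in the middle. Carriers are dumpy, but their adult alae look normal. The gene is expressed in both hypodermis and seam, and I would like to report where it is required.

The usual reasoning is that RNAi spreads, so both tissues were tested, but your seam may have kept its expression. This hairpin design can strongly silence hypodermal GFP and leave seam GFP bright. Keep dpy-7syn1, which lacks the native promoter's weak activity in dividing seam cells, and provisionally call the knockdown hypodermal. The alae cannot show that the seam does without your gene. Evidence for confinement is slim and varies between labs, so test a matching GFP hairpin against reporters in both tissues, photographing carriers and non-carriers at identical settings.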